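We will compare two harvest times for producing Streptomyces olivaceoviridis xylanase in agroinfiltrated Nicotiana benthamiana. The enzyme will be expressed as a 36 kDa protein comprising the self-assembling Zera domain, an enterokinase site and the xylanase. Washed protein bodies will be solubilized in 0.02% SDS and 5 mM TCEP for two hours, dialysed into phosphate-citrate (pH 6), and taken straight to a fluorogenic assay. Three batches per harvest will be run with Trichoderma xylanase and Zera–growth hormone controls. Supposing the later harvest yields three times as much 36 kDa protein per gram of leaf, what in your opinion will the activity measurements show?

The enterokinase site is never cleaved, so the assay measures xylanase with Zera still attached. Could the tag prevent folding or cover the active site? It would have to interfere with the catalytic domain itself, and the design makes that unlikely. The fusion's size points to a compact xylanase of roughly 21 kDa, a robust type that folds independently. Zera assembles through its own repeats and cysteines, and the cleavage site provides a short spacer. Reduction and dilute detergent will loosen the assemblies, dialysis will remove most of those reagents, and a small fluorogenic substrate needs little clearance. Any modest cost of the tag is also shared by both harvests.

I expect clear activity from both, with similar activity per microgram of fusion and therefore roughly three times as much activity per gram of leaf at the later harvest, given comparable recovery. Trichoderma xylanase should be strongly positive, although its specific activity need not match, and Zera–growth hormone should give background. The comparison is sound and should favour harvesting later.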